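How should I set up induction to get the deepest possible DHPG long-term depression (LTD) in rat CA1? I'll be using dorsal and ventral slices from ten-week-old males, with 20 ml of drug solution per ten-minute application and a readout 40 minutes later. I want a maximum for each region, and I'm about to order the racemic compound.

Best answer: You are after an extreme, whereas standard recipes generally survive because they work reliably. Even a concentration that saturates an assay of the receptor need not saturate a lasting physiological change, so the plateau has to be found in the response that you care about.

The recipe you'll meet everywhere is 100 µM (RS)-DHPG. Copy it and both your "maxima" will be roughly twofold too small, with the dorsal one suffering more, since the EC50 for LTD is around 120 µM there and 70 µM ventrally. These estimates rest on little data, and why LTD needs so much drug is an open question.

Budget for about 1 mM, which is 3.7 mg per application, plus dorsal checks at 3 mM, about 11 mg each. Dissolve it freshly in saline and check the pH, as a 10 mM aqueous stock would dilute your saline by 10% even at 1 mM. Give other slices vehicle, 10, 30, 100 or 300 µM. Millimolar selectivity is unproven, so look for stable fibre volleys and block by combined mGlu1 and mGlu5 antagonists. Accept each region's maximum only when its two highest concentrations depress transmission about equally.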